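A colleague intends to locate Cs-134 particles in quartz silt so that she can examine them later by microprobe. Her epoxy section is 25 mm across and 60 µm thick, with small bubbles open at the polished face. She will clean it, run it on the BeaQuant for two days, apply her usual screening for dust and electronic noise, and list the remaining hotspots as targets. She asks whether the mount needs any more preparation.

The mount is ready as it is. Open bubbles are a concern in thick epoxy, at several hundred micrometres, where they create weak false hotspots whose counts typically grow for hours and then settle. The cure is to polish to below about 100 µm, and at 60 µm her section is already comfortably there. Bubbles give almost no false hotspots at that thickness, so more grinding would risk her grains for little gain. Dust and electronics can still contribute, but her routine covers both. She should run the section as planned.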